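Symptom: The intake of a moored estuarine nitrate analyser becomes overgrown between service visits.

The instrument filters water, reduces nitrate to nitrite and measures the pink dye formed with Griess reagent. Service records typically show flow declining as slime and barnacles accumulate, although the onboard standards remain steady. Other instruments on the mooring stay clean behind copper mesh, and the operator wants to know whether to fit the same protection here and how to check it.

Remedy: Keep the intake plastic. A copper filter can lower nitrate readings by a fifth to nine tenths while leaving believable tidal cycles. Leached copper, as Cu(I), apparently destroys the diazonium intermediate before it becomes dye, although this mechanism is inferred.

With cadmium reduction, thiols and chloride in estuarine water seem to stabilise Cu(I), so an intake can pass in clean standards and fail on site. A copperised column offers no reassurance, because its coating should stay metallic while the cadmium corrodes. Vanadium(III) reagent makes Cu(I) itself, and interference starts near 2 µM copper.

1. Fit a 0.45 µm polyethersulfone filter in a plastic holder and guard. Keep copper, brass, bronze and copper paint away from the sampled water. No safe spacing is known, even for ventilated guards.
2. Replace filters regularly and confirm the interval on site. Add mechanical cleaning if necessary.
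3. Before accepting any biocidal part, collect fresh site water across the tidal salinity range. Run replicate portions through the candidate intake and an all-plastic one, allowing the standing time expected in service. This is the most important check.
4. Calculate percentage bias as 100 × (candidate/plastic − 1) at each salinity. Reject the part if it lowers readings beyond replicate scatter.
5. Also challenge copper parts with nitrate in artificial seawater containing 8 mg/L glutathione, a thiol. Do not substitute humic acid. Cu(II) spikes cannot clear a cadmium system either, since it tolerates that form up to roughly millimolar levels.
6. Once deployed, compare readings with simultaneous bottle samples taken away from the intake, looking for a shortfall that changes with salinity.

If copper is already fitted, replace it and flag the record. Onboard standards that bypass the intake cannot detect the loss, and a fixed correction will fail because the bias tends to increase with salinity.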